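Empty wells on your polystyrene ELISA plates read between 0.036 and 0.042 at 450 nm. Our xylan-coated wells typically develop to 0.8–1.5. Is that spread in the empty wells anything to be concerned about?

No, that's normal for empty polystyrene wells at 450 nm. A spread of 0.006 is less than 1% of your lowest xylan signal and reflects ordinary variation in the plastic and reader. Carry on as usual, subtracting the mean of uncoated wells taken through the whole assay, since those also capture background from the antibodies and substrate.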